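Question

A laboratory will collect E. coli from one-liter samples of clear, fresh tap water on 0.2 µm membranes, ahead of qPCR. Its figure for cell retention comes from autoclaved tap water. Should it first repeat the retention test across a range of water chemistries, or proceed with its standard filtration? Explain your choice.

Model answer

Performance in a sterilized substitute sometimes misleads, because sterilizing can alter chemistry on which capture depends. Lanthanum flocculation, for example, can succeed in autoclaved tap water yet fail in fresh unless about 20 mM bicarbonate is added first, probably because alkalinity is too low.

Such a failure requires a capture step that relies on the water's chemistry. This plan has none. No precipitate has to form, and the cells are held because they are larger than the pores, whether or not the water has been autoclaved.

The laboratory should proceed with standard filtration, passing each whole liter through an intact membrane and extracting DNA from it with the usual controls.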